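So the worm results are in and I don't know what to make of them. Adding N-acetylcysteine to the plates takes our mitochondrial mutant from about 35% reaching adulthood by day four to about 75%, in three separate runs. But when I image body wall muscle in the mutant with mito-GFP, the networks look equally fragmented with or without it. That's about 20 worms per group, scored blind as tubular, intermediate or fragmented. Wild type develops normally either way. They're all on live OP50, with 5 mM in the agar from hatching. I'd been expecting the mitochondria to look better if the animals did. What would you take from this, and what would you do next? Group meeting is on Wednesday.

I'd take it that NAC reproducibly improves development without an obvious change in muscle mitochondrial shape. Those results are compatible. NAC could relieve redox stress downstream of the defect, fragmentation is a poor proxy for function, and the tissue limiting growth may not be muscle. Twenty worms in three categories could also miss a modest shift.

The main alternative is that NAC acts through the live OP50, by changing bacterial growth or metabolism. My next experiment would be mutant and wild type, with and without NAC, on live versus paraformaldehyde-killed bacteria. Match the plate pH, since NAC is acidic, and use fresh stock. Killed food slows development, so score daily and compare within each diet. Rescue on killed bacteria supports a direct effect on the worm, while losing it points to the food.

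If rescue holds, try an unrelated antioxidant such as MitoQ, because NAC also supplies cysteine for glutathione. Then measure function by oxygen consumption or TMRE, and stress with hsp-6 or gst-4 reporters. Compare stage-matched animals, including for any further imaging, since treated worms will be further along at the same age.

For Wednesday, show the three runs individually beside the morphology scores, say "no detectable change in muscle morphology", and present the killed bacteria test as the next step. You already have a good result to discuss.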